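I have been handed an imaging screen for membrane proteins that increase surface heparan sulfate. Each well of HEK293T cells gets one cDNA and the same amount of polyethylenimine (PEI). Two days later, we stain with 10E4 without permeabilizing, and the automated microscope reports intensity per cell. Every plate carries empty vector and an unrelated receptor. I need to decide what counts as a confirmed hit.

Retest every hit with Lipofectamine alongside PEI, and add untreated wells. PEI drives heparan sulfate proteoglycans into cells, so a protein that merely slows that loss would outshine both my controls, even at equal doses. I haven't measured this loss on our plates, so I'll first compare each empty vector with untreated wells, making sure the lipid leaves staining unchanged. Given similar surface expression, I'll confirm hits that exceed their controls and untreated cells with both reagents. Those that only approach untreated brightness under PEI go down as possible PEI-dependent protection.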